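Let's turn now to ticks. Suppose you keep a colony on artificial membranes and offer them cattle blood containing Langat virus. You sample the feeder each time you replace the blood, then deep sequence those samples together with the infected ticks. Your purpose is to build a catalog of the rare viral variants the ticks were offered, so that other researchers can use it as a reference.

Would you list everything that passes quality filters? Remember that blood may oxidize guanine, and once that damage is copied, you get a perfectly good read with a false G>U. So count all twelve substitution types, in genome orientation, for every feeder batch and every tick. If rare G>U calls pile up only in feeder samples, build your catalog from an unaffected batch of the same stock, or from the stock itself. Our evidence is slim and comes from mosquito work, so that comparison is how you learn whether it applies here.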